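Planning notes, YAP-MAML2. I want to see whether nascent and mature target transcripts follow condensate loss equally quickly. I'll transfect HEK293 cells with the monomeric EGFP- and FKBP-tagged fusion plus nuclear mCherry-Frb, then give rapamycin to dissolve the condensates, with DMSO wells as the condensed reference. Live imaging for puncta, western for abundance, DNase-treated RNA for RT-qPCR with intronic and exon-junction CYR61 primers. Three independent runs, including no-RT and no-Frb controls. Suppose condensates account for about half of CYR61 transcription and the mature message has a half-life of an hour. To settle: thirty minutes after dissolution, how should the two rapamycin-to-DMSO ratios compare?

The two primer sets respond to different pools. Intronic primers detect unspliced RNA, which usually turns over within minutes and so tracks current transcription. Junction primers detect accumulated message, which persists after synthesis slows. If transcription halves promptly, the intronic ratio approaches 0.5. The mature ratio relaxes towards the same level with a one-hour half-life, giving 0.5 + 0.5 × 2^(−0.5), or about 0.85, at thirty minutes. If condensates contributed nothing, both ratios would stay near one.

The FKBP tag and its co-expressed partner could shift the baseline tendency to condense. To spoil the comparison, however, they would have to largely prevent condensation or make the puncta unresponsive. FKBP is small and essentially monomeric, it has negligible affinity for Frb without rapamycin, and the EGFP is monomeric too. Both arms carry the same constructs, while imaging and the no-Frb wells would reveal a substantial shift. A modest one would not alter the ordering of the ratios.

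Other things could imitate or hide the fall. Rapamycin also inhibits mTOR, but any resulting change in CYR61 would appear in the no-Frb cells, where condensates persist, and the western checks for loss of the fusion itself. Genomic DNA would amplify with intronic primers and pull that ratio towards one, but DNase treatment and the no-RT controls address this. Neither is likely to distort the reading unnoticed.

Thirty minutes after dissolution, the intronic ratio should therefore be about 0.5 and the mature ratio about 0.85, each slightly higher if intron clearance or processing adds a lag. These correspond to roughly one cycle and a quarter of a cycle in qPCR, so the mature change may be hard to distinguish from no change. Nascent RNA follows condensate loss faster, while the mature message should reach about 0.75 at one hour and 0.63 at two.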